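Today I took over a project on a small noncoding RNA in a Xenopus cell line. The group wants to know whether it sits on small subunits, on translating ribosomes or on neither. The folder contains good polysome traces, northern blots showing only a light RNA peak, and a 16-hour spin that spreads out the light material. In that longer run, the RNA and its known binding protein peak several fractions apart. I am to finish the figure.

The gap between the RNA and its own binding protein is what matters here. An intact particle would carry both to the same place. If that contact was lost in the extract, a ribosome contact could have gone too, so I cannot yet answer "neither."

I need to secure the complexes inside the cells, and the usual touch of fixative may not do it. I will aim for 2% formaldehyde, applied for 10 minutes at room temperature, followed by glycine at 100 mM. Detergent alone will struggle afterwards, so I will add five 10-second sonication bursts on ice. Fixed polysomes are sturdy enough for that. RNA recovery will require warm proteinase K digestion.

I have no assurance that frog cells need the same dose. I will therefore climb through 0, 0.5, 1, 2 and 3%, dividing RNA at 40S and heavier by all RNA signal for my target. Only a plateau or poor lysis ends the climb. Wider peaks are an acceptable cost, and rRNA will identify them.

Before drawing the figure, I want the partner reunited with the RNA, eIF3 still focused at 40S, and an unfixed pulldown supporting any ribosome contact.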